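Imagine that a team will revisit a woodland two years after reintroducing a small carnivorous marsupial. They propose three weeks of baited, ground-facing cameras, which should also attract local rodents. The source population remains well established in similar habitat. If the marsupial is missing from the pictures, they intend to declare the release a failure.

**1. What could a quick verdict of failure get wrong?**

It could write off a living population. Cameras sometimes record other mammals freely while rarely confirming a resident target, so rodent pictures cannot vouch for the marsupial's detectability.

**2. How can the team tell whether that applies here?**

Labs reach conflicting results on which device wins, so the team should check at the source population. They should run cameras and box traps in short alternating spells with equally fresh bait, scoring unclear pictures both ways. Each device's p is its independent marsupial detections divided by working nights. Then P = 1 − (1 − p)^n gives the chance of a record in n device-nights, although a sparse released population could fall below that.

**3. What would justify trusting a camera blank?**

I would drop my objection if cameras matched traps at the source and P stayed high at the lower Poisson limit of the count. Short of that, the team should leave the release's fate undecided and survey again with the stronger device.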